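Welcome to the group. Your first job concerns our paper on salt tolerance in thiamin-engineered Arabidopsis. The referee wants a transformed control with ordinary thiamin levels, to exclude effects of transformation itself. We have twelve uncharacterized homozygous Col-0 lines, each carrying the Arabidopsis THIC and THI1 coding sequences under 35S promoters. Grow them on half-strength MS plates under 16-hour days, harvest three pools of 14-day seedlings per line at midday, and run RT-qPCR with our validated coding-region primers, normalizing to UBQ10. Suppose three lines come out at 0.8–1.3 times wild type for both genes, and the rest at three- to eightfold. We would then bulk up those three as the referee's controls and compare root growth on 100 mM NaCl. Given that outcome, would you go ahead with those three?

We need to know whether ordinary transcript levels in these lines mean ordinary thiamin, since thiamin is what the referee asked about. The measurement itself looks sound. Three pools should separate onefold from threefold, and a drifting UBQ10 is an unlikely explanation when all the lines were grown together. Insertion damage is possible in any one line, but three independent lines guard against that.

The simplest reading is that both transgenes are nearly silent. But our primers count native and transgene messages together, and raising transgene activity can also lower the native contribution. Native THIC has a riboswitch in its 3′ untranslated region that reduces its message as thiamin diphosphate rises, and a transgene carrying only the coding sequence escapes that control. A modestly active line could therefore show a normal THIC total while making extra thiamin. With stronger transcription, cosuppression can reduce both messages. Severe cosuppression would give low totals and probably pale seedlings, so our values argue against it. Modest activity is harder to exclude, because THI1 is already abundant in green tissue and a small addition would barely move its total.

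Our sampling also matters. Native THIC follows the circadian clock, and both genes are expressed mainly in shoots, whereas 35S runs around the clock and in roots too. Whole seedlings at midday could hide extra expression in the very organ we plan to score. If these controls had extra thiamin and tolerated salt, we might wrongly blame transformation for our result.

The three may well be normal, but I am confident that this qPCR cannot establish it. We should bulk them up as candidates and, before the salt comparison, measure thiamin and its phosphates by HPLC in roots and shoots, alongside wild type and the paper's engineered lines. Only those that match wild type go forward as controls.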